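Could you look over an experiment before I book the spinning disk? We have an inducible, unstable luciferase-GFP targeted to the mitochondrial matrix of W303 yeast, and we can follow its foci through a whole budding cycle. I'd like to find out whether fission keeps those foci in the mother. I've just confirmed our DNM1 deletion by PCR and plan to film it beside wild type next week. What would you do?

Build two more strains from that deletion first. On its own, it forms nets that concentrate aggregates, which can erase or invert the retention defect even after volume correction. Use dnm1Δ fzo1Δ, which keeps its tubules, for the decisive comparison with wild type. Add dnm1Δ mgm1Δ, believed to interrupt matrix continuity, to investigate any remaining clustering. Film dnm1Δ just to control for morphology. After a 90-minute induction, follow foci for at least 90 minutes and count buds receiving any. Delayed clustering with increased inheritance would implicate fission and fusion jointly.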